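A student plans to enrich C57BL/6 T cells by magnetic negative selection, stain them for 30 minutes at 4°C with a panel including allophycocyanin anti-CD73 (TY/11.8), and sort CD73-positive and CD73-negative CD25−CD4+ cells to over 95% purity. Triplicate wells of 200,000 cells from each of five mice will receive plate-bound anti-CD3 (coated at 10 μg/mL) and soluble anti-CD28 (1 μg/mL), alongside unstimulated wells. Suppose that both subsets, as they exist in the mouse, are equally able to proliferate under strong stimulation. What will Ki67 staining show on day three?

Both subsets should be strongly Ki67-positive on day three, with no consistent difference between them across the five mice. As a rough estimate, 80% or more of the live stimulated cells will stain. Unstimulated wells will contain fewer survivors, and only a small minority of these will be positive.

Anti-CD3 coated at 10 μg/mL, together with anti-CD28, is a strong stimulus. Mouse CD4 cells respond by making IL-2, entering the cell cycle and beginning to divide within about two days, so Ki67 is near its peak on day three. Excluding CD25-positive cells also removes most regulatory T cells from both cultures.

One asymmetry deserves a thought. Negative selection leaves the cells untouched, but after sorting only the CD73-positive cells carry anti-CD73, which might deliver a signal or alter the enzyme's production of adenosine. To change the result, it would have to keep many of those cells out of cycle, or recruit cells that would otherwise stay quiescent. The plausible effects, extra costimulation or less inhibitory adenosine, both favour activation and would matter mainly with a weak stimulus. Here nearly every responsive cell is already being recruited. The antibody is also applied once in the cold, the excess is washed away, and what remains is diluted by turnover and division. It is very unlikely to separate the groups.

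After averaging the triplicates and comparing subsets within each mouse, the student should see a large effect of stimulation and similarly high Ki67-positive fractions in CD73-positive and CD73-negative cells.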